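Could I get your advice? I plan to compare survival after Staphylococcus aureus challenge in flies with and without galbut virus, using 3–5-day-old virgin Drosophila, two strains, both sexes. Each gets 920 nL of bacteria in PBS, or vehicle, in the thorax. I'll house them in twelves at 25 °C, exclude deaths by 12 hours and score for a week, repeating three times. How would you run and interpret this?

The first consideration is whether the injection itself could kill. A fine thoracic wound with a few tens of nanolitres is usually well tolerated, and vehicle controls account for the small losses. Here, however, the volume is 920 nL. An adult fly weighs roughly 0.7 to 1.2 mg, so this is about its own body mass in fluid, several times its haemolymph volume, and more than ten times a usual injection. The thorax cannot accommodate it. Flies would swell, rupture or leak, leaving the retained bacterial dose uncontrolled, and the smaller males would probably fare worst.

Neither safeguard rescues this. Vehicle controls would reveal the damage but could not restore a meaningful comparison. Excluding deaths by 12 hours could remove most of the flies, leaving a selected set that probably leaked the most inoculum. Later deaths would mix injury with infection.

As written, the experiment would probably give heavy mortality in both injected arms and no interpretable galbut effect. The volume should be checked for a slip from 9.2 or 92 nL, then set at roughly 20 to 50 nL. Pilot the bacterial concentration to give deaths spread over several days, confirm the delivered dose by plating freshly injected flies, and aim for vehicle survival above roughly 90%. The housing and week of scoring can stay, with early exclusions reported by group. Then compare survival by galbut status in a Cox model accounting for strain, sex, vial and repeat. A difference after bacterial challenge that is absent with vehicle would support altered susceptibility.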